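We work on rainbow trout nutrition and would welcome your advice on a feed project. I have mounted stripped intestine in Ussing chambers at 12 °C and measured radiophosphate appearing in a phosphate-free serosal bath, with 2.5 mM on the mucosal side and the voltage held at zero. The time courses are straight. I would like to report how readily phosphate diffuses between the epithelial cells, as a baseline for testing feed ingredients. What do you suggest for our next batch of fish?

Give half of your chambers the opposite gradient. Trout have sodium-coupled phosphate carriers, and even if these are saturated, they may supply much of your signal while producing perfectly straight time courses.

Take neighboring pieces from the same intestinal region of each fish. Dose one mucosally and the other serosally with 2.5 mM labeled phosphate, keeping receivers phosphate-free and voltage at zero. Diffusion should give equal fluxes. If absorption is greater, subtract the serosal-to-mucosal flux to estimate active transport. Divide that serosal-to-mucosal flux by 2.5 µmol/cm³ for passive permeability, remembering that secretion or damaged edges will bias it upward. If carriers provide half of absorption, using the absorptive flux would double your baseline.

For a mainly passive assay, first check that active flux has reached its plateau. Divide that plateau by passive permeability, use about nine times the resulting concentration, and confirm with a confidence interval that the directional ratio is near one. Watch for precipitation and osmotic effects.

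This approach rests on limited mouse evidence, so establish the concentrations in trout at your own temperature and pH.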